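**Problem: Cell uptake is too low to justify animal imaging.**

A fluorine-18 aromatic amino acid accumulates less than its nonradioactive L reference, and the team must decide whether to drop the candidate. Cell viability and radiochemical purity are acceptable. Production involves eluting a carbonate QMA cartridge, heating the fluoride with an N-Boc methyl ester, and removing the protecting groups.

**Likely cause:** Base may have racemized the ester during heating, leaving almost half the tracer as the D form.

**Check:** Confirm that a teicoplanin column separates the racemic amino acid, then run the tracer. Calculate enantiomeric excess from peak areas as ee = 100 × (S − R)/(S + R). Measure precursor ee too, to locate the loss.

**Fix:** Change the protecting groups, then repeat the uptake assay before judging the candidate. Switching to a tert-butyl ester should preserve most of the ee. Also replacing Boc with trityl can preserve virtually all of it, even with hydroxide, probably because the alpha proton is better shielded and less acidic. Evidence for this order is limited, so verify your own product.

**What falls short:** A Boc methyl ester still ends up nearly racemic with neutral tosylate, which releases base from the resin. Prewashing with bicarbonate raises the eluate's aqueous pH above that obtained after water alone. Use 2 mL of water for a 46 mg cartridge, but do not assume that this improves ee.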